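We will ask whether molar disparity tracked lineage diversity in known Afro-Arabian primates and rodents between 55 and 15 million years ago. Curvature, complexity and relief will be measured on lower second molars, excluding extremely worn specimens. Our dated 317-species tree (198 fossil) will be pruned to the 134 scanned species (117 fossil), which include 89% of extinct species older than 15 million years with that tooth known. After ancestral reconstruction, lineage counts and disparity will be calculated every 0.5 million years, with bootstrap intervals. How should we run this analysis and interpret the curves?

We will calculate both curves from the same 134-species tree and read shared rises and falls as evidence that molar disparity tracked lineage diversity in the known fauna. Disparity holding steady while lineages decline will suggest losses spread across tooth forms, whereas a disproportionate fall will suggest loss of distinctive forms.

Pruning from 317 species to 134 might seem to risk an unrepresentative history. However, 102 of the 183 removed species are living, and these contribute only their deeper branches to our window. Among extinct species old enough to matter and with the tooth known, we retain 89%. The missing 11% would have to cluster tightly in time or shape to reverse a broad trend, and nothing suggests that they do. Both curves also share every omission, so the pruned tree suits this comparison.

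We will standardize the three traits, measure disparity as their summed variances, which depend little on lineage number, and correlate changes between steps, allowing for autocorrelation. Shifts that are small relative to the bootstrap intervals will remain uninterpreted.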